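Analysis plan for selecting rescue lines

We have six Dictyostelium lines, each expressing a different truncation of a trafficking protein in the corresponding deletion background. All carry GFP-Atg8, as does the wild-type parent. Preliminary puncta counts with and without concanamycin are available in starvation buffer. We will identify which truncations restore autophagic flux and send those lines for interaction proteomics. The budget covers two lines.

Selection will wait until the exposure is calibrated. A time chosen for maximal wild-type accumulation could include drug-induced, nonautophagic puncta and make an inactive truncation appear to rescue.

Wild type and a matched atg1 knockout expressing GFP-Atg8 will receive drug or vehicle in starvation buffer for 30, 60, 90 and 120 minutes, with viability and lysosomal neutralization monitored. We define Δ as the drug-minus-vehicle difference in mean puncta per cell.

Reproducibly positive wild-type Δ with impaired lysosomes will establish the shortest acceptable exposure. The onset of any knockout response will establish the longest, unless saturation or deterioration comes first. All lines will receive one exposure within this interval, even if inhibition is incomplete. At that exposure, the confidence interval for knockout Δ must exclude effects large enough to mimic rescue. Otherwise, we will revise the dose or inhibitor.

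Lines will then be ranked by log2(drug mean/vehicle mean), calculated per experiment and interpreted alongside Δ and both means. The two candidates will be confirmed with separately calibrated protease inhibitors before submission.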